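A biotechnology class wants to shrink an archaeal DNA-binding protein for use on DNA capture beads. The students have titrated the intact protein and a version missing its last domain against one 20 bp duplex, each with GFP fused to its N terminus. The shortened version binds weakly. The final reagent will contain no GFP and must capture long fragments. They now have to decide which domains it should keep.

**1. Do these curves prove that the last domain must stay?**

No. GFP could obstruct another binding surface, sparing the intact protein while crippling the shortened one. Identical tags need not cancel.

**2. What should the students measure before choosing?**

They should determine KD(shortened)/KD(intact) without GFP, or with it moved on both proteins, using 20, 40 and 60 bp duplexes. Either tagging or length can reverse the ranking.

**3. Which result should guide the design?**

The untagged comparison on longer DNA should, because it best resembles the intended use.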